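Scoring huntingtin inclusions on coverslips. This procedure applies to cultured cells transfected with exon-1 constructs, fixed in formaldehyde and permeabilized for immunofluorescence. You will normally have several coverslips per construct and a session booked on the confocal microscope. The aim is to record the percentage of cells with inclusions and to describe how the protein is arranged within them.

The customary approach is to apply one monoclonal, count what it shows, and blame dark centers on tight packing. However, a center left dark by one clone may stain with another, and either clone may overlook inclusions. How many are lost is not known. Step 2 is the main safeguard.

1. Record each antibody's precise epitope, because "proline-rich domain" covers reagents that behave differently. Expect rims and diffuse signal from the mixed inter-repeat segment or C-terminus. Expect good diffuse signal but faint inclusions from the N-terminal helix's hydrophobic face. Pure proline repeats can give interior signal, with poor diffuse staining and some inclusions missed.

2. Apply a rim antibody and a proline-repeat antibody to the same coverslip. Use different host species so that the secondaries distinguish them. Do not perform retrieval, as it could alter the contrast under test.

3. Process untransfected cells identically to reveal unrelated binding.

4. Trial several clones on each construct. Even clones sharing an epitope can agree at one glutamine length and disagree at another, so one negative is inconclusive.

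5. Take two-channel intensity profiles through the centers. Include objects found by either antibody, and classify each as ringed, filled or unlabeled in each channel, so that neither reagent alone sets the count.

6. Match the conclusion to the result. A ring filled by the partner antibody indicates differing epitope availability and makes general exclusion unlikely. Rings with all clones leave penetration, masking and epitope loss open, and a fluorescent tag shows only whether protein is there. With just one antibody, state that its epitope was found at the rim and that this clone-dependent pattern demonstrates neither a vacant nor a sealed core.

7. Avoid inferring quantity or conformation from intensity, because neighboring epitopes probably strengthen binding by engaging both antibody arms.

This guidance rests on limited, mainly qualitative imaging. It explains neither mechanism nor toxicity, and penetration may matter in other preparations.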